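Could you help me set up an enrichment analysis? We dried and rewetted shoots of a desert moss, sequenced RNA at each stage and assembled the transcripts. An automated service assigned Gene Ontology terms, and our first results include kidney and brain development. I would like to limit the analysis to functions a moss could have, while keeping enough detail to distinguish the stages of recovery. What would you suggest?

Such labels arise when software borrows annotations from animal relatives of your proteins. Removing whole animal branches would cost you valid terms too, because curators have placed some plant functions within them.

Work upward from terms demonstrated experimentally in any green plant, adding plant-exclusive terms and all ancestors. Inspect clashes with taxon constraints one by one, sparing authentic plant processes. Swap each excluded prediction for its most specific permitted ancestor on every path, treating these as hypotheses. Do this for your background too, then rerun. Moss-specific functions may be unannotated, so check the exclusions.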